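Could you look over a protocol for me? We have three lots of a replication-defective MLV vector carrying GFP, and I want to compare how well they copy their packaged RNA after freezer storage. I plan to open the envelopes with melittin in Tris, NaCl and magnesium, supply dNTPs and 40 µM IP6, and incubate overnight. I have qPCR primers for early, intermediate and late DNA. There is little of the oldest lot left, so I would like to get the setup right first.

Add millimolar ribonucleotide before using that lot. With only IP6 and dNTPs, even good MLV particles can make so little long DNA that they look spoiled.

Use final concentrations of 6.7 mM neutralized ATP, 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 52 µM dATP, 60 µM dCTP, 46 µM dGTP, 80 µM dTTP, 40 µM IP6 and 6.25 µg/mL melittin. CTP can replace ATP at the same concentration. GTP, UTP and extra IP6 cannot, although they stabilize cores.

Treat the particles with DNase, then inactivate it. Combine 8 µL of particles with 10 µL of double-strength mix and 2 µL of water. After 10 hours at 37 °C, column-purify the DNA, measure your three targets and confirm long products by endpoint PCR.

The requirement is known from just one MLV buffer system, so pilot this on your most plentiful lot. Leave out ATP, IP6, melittin and dNTPs in turn, and give another tube AZT triphosphate. Once each of these clearly lowers the signal, compare the lots at equal particle input.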